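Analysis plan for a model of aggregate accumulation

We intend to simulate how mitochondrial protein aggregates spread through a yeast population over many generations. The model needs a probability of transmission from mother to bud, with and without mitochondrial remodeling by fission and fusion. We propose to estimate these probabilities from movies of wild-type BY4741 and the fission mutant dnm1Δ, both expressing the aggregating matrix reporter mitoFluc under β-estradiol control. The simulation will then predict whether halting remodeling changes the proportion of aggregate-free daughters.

In BY4741 expressing mitoFluc, strains that have stopped remodeling transmit aggregates in opposite ways relative to wild type. The dnm1Δ strain holds them mainly in mitochondrial nets and transmits them less often. The dnm1Δ fzo1Δ strain, which also lacks a fusion gene, is tubular and transmits them more often. A probability taken from dnm1Δ alone would build into every simulated generation the false premise that halting remodeling always preserves retention.

1. We will first image wild type and dnm1Δ with a mitochondrial marker, recording shape, aggregate location and inheritance. We would use the single mutant alone only if it stayed tubular.
2. On confirming nets, we will add dnm1Δ fzo1Δ, deleting DNM1 first and integrating the reporter last. Aggregates in this strain still merge, though more slowly than in wild type, so the model will allow merging.
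3. To examine that remaining clustering, we will add dnm1Δ mgm1Δ, which cannot fuse inner membranes. It shows almost no clustering and has the highest inheritance of these strains. A discontinuous matrix is the likely explanation, although Mgm1 also shapes inner membrane folds.
4. We will induce with 1 µM β-estradiol, allow about 90 minutes for aggregates to appear, and track them from 120 to 210 minutes after induction.
5. For each strain, the transmission probability will be the number of buds receiving any aggregate divided by the number of all buds. Because inheritance rises with aggregate number, we will also compare cells with matched counts to see whether number accounts for the differences.
6. We will run the simulation separately for each genotype, without pooling the mutants.

The report will present dnm1Δ beside the double mutants, because it is the only strain missing just a fission gene. Predictions based on the double mutants will be described as consequences of losing fission and fusion together.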